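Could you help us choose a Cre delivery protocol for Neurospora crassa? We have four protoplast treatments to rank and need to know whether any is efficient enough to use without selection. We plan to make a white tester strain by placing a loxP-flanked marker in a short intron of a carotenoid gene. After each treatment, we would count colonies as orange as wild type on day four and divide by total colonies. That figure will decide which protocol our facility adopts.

Redesign the tester first, because your decision depends on excised colonies actually turning orange. The loxP left in a short intron can delay and dilute colour even when all splice signals survive. You could then reject a good protocol because its successes look like failures.

1. Move the insertion to about 7 bp upstream of a reliable start codon. The cassette can still make the strain white, and its scar is more likely to allow near-normal colour. Delete nothing, keep cloning remnants short and avoid creating a start codon.
2. Purify the white transformant and obtain several excisants. Using two flanking primers and one internal primer, confirm a product longer than wild type by exactly the scar.
3. Culture these with the tester and wild type from matched inocula, and let the timing and depth of colour determine your counting day and threshold. This also tests my advice, which has limited support and mixed results across labs.
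4. Rank the treatments by the fraction passing that threshold, including a control without Cre. Genotype some pale colonies to check for missed excisions.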